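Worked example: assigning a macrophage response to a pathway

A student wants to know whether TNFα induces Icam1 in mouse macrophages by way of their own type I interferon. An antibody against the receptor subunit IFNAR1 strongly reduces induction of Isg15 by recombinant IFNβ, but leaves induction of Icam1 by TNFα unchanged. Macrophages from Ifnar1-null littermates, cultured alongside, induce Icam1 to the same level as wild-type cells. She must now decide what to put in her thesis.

Report that TNFα does not require the type I interferon receptor to induce Icam1 under these conditions. An unchanged response is doubtful when it rests on partial blockade, since residual signaling can saturate a sensitive gene even while a control transcript falls steeply. In that case, the blocker must be titrated against the gene of interest. Here, however, the full response persists in cells that lack a functional receptor, so there is no residual signaling through it to explain the result. The antibody experiment agrees with the genetics and needs no further titration.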